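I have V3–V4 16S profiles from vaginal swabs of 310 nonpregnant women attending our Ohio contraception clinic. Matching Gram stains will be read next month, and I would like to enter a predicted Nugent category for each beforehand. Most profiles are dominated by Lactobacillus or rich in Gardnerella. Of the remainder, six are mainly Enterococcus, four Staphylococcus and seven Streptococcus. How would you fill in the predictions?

Predict 0–3 for the Lactobacillus group, high scores for the Gardnerella group, and 0–3 for your ten Enterococcus and Staphylococcus samples. Adding morphotype points would put those ten at 4–6, since missing lactobacilli earn four points and cocci earn none. On actual smears, however, these communities most often score low.

To formalize the groups, match your taxon names to VALENCIA's reference centroids. Calculate θ = Σpq / (Σp² + Σq² − Σpq), where p and q are the sample and centroid proportions, and assign each sample to its most similar subtype. Inspect weak matches and near ties.

Keep IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) apart from IV-C1 (Streptococcus). Scores across IV-C are mixed, so mark your seven Streptococcus predictions as uncertain.

Have the slides read blind, then tabulate scores by subtype. Revisit disagreements, counting rods and cocci separately, before suspecting an error. These subtypes are rare and the evidence is thin, so allow for some higher scores. A low score establishes neither Lactobacillus dominance nor vaginal health.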